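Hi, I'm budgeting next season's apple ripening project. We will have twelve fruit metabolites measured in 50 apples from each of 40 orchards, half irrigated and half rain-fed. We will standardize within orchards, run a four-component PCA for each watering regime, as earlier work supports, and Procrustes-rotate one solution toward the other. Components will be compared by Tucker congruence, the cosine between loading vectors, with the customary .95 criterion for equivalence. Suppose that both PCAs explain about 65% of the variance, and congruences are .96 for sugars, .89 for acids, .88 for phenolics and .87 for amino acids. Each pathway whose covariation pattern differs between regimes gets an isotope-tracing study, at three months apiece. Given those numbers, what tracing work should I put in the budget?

Taken at face value, three pathways miss .95, which means nine months of tracing. Let's see whether those really are three findings.

Could it be ordinary sampling noise? You have a thousand apples per regime for twelve variables, so well-separated components should agree much better than .88. Could orchard differences in mean or spread be responsible? Standardizing within orchards removes those. Arbitrary orientation of the axes is no explanation either, because Procrustes handles that.

But it only rotates within the four dimensions you kept. Suppose the regimes share three dimensions exactly and disagree about the fourth. Once you rotate to pathway axes, that single disagreement gets distributed among every component that draws on it. Your shortfalls from perfect congruence are .04, .11, .12 and .13, totaling .40. With components of similar strength, three perfectly matched directions and one with a cosine near .60 would give about that total. If the odd direction lay mostly across acids, phenolics and amino acids, you would get almost exactly your table.

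What could produce one odd direction? A single metabolite changing its partners could. So could fourth and fifth components of similar size mixing differently in the two samples, with little biological change at all. The unexplained 35% amounts to 4.2 units of variance, enough to hide a fifth eigenvalue near one. Earlier support for four components makes that less likely, but matching totals of 65% don't exclude it.

So I'm confident these numbers cannot establish three altered pathways. Three separate changes remain possible, although such similar shortfalls make me suspect a shared cause. The way to tell needs no more apples: compare the two full correlation matrices directly, permuting whole orchards between regimes, and see which metabolite pairs differ. That bypasses both the cutoff and the rotation.

I would budget one provisional three-month study, with its pathway unassigned, and release the money only when that comparison locates a real difference. These congruences alone don't justify the other six months.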